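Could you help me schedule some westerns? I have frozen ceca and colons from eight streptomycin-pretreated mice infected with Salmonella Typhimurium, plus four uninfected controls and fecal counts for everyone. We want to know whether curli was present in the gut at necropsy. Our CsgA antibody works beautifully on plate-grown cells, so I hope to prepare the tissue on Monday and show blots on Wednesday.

Aim for the following week. Tissue curli can withstand the one formic acid treatment that suffices for cultures and never leave the well, so budget just over three days for three rounds.

Pulverize each tissue in liquid nitrogen. Boil 50 mg for 10 minutes in 500 µL of SDS sample buffer, pellet it (25,000 × g, 5 minutes), and give it two 500 µL water washes.

Now do this three times: suspend the material in 500 µL of fresh 90% formic acid in the hood, freeze everything for 1 hour at −80°C, and dry for 24 hours on an acid-compatible lyophilizer.

Add 50 µL of 1× sample buffer, spin for 2 minutes at the same force, and promptly run 20 µL of supernatant, unboiled, on a 12% gel with a 5% stack. Transfer the wells too.

Look for CsgA at 15–17 kDa and its dimer. Well-only signal absent from uninfected controls calls for more rounds, as three is not a proven optimum. Weigh any negatives against your fecal counts.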